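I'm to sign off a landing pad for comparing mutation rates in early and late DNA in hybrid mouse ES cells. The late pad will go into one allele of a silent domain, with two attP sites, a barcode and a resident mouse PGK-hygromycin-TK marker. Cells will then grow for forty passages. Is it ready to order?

The label "late" describes the site before we put a working gene in it. An active insert can alter the very property for which its location was chosen, and transcription units can bring replication forward, probably through elongation. If ours does, I'd be comparing early DNA with something less late than I think, and might underestimate how much timing matters to mutation.

Mouse PGK on this short marker can do exactly that in these cells. Human PGK doesn't detectably do so at the one locus where they can be compared, and it rarely shifts other sites.

So the order needs changing. I'll specify human PGK, confirm it by sequence, and keep the transcript near 2 kb, terminated and facing away from long genes, since a long transcript undoes the benefit. Before passaging, I'll measure the pad allele against its homolog, subtracting the parental difference. Any advance beyond replicate variation means redesigning the cassette.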